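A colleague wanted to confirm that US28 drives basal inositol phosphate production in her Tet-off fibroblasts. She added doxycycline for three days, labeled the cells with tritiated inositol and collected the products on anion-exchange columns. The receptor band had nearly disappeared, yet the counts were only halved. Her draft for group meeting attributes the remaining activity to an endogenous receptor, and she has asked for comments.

US28 itself could explain those counts. It can behave as though it has a large receptor reserve without any ligand, so losing nine-tenths of the protein leaves roughly half the signal. Even an invisible band is compatible with strong activity.

Before invoking another receptor, she should assay matched fibroblasts lacking US28, because repressed cells can leak. She should normalize counts to total incorporated label, then calculate (treated − background)/(untreated − background), using the US28-free cells as background. If the residual activity disappears in those cells, it depends on US28.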